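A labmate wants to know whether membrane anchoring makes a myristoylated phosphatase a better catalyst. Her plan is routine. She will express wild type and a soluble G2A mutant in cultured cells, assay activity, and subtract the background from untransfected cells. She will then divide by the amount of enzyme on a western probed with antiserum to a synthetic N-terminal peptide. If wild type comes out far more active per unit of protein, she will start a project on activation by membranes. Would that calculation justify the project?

It would not, because the denominator could create the whole difference. Antiserum to an unmodified N-terminal peptide can miss intact, acylated protein while detecting the G2A form. Gly2-dependent acylation has this effect with one serum on short Plasmodium calpain fusions, and her phosphatase should be considered at risk, though not certain to be missed. Undercounting wild type would inflate its specific activity, which is exactly the result she hopes to see.

She should put the same C-terminal tag, such as YFP, on both enzymes and use each lysate for both the assay and the blot. She should probe with anti-GFP, starting at 1:5,000, then strip and reprobe with the peptide serum, starting at 1:250. Dividing serum signal by tag signal in each lane shows how the serum performs. A clearly lower value for wild type means that her original calculation would have exaggerated its activity.

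My recommendation is to divide background-corrected activity by the tag signal, and to start the membrane project only if wild type keeps its advantage on that basis.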